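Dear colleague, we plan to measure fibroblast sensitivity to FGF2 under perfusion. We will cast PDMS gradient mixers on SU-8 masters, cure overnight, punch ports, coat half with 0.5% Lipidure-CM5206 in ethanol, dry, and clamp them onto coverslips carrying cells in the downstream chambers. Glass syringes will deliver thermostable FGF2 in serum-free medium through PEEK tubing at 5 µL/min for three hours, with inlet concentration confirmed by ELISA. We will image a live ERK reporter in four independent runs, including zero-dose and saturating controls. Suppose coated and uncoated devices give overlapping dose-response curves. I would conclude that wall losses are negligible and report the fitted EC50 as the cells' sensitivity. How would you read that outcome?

Overlapping curves would tell me that the coating made little difference, and I can see two ways for that to happen. Either neither device loses much FGF2, or both lose similar amounts. The comparison separates these only if the coating really prevents adsorption under flow. Lipidure dried from ethanol is a physically attached film, and on untreated PDMS it may cover unevenly, detach, or become masked by mobile siloxane chains. Nothing here verifies that it works, and any exposed coverslip is a binding surface common to both groups.

Could the losses be large enough to matter? Three hours at 5 µL/min delivers 0.9 mL, which at an illustrative 1 ng/mL contains only 0.9 ng of FGF2. As a rough estimate, a square centimeter of channel wall can bind tens to hundreds of nanograms of protein. I therefore cannot assume that perfusion quickly saturates the walls, especially with a sticky growth factor in serum-free medium with no stated carrier. Depletion would push the apparent EC50 upward.

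The inlet ELISA addresses losses in the syringes and PEEK tubing, provided it samples what leaves the tubing, but it says nothing about the mixer. The saturating control could still saturate after substantial loss. Thermal decay worries me much less because the FGF2 is stabilized, and the zero-dose control should reveal ERK activation caused by flow alone.

I would read the overlap as showing no detectable coating effect, with a real risk that the fitted EC50 understates the cells' sensitivity. I am confident of that gap in the inference, though unsure how large the loss is. My one addition would be to measure FGF2 by ELISA in fluid leaving the mixers of coated and uncoated cell-free devices, feeding all inlets the same concentration near the EC50 and sampling over the ERK measurement window. Near-complete recovery would support your conclusion, while poor recovery would leave the EC50 an apparent value.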